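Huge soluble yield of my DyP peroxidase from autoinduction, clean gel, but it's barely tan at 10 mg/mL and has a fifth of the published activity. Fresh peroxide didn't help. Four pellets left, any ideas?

Your DyP is probably mostly apoprotein, because expression outran the cells' heme supply. At 10 mg/mL it should be distinctly red-brown. The pellets are worth keeping, since many DyPs take up heme after lysis.

Test this on the purified protein first. Record the ratio of the Soret peak, near 405 nm, to A280. Roughly a fifth of the published ratio would account for your activity. Make fresh 5 mM hemin in DMSO or 0.1 M NaOH, protected from light, and add 0, 0.5, 1 and 2 equivalents per subunit to aliquots of about 20 to 50 µM protein, well buffered at pH 7.5 to 8. Assay after an hour on ice and again the next morning. Include hemin-only blanks, because free heme has some peroxidase activity.

If activity rises, lyse one pellet and slowly stir hemin into the cleared lysate at the best ratio, estimating the DyP content from your last yield. Keep DMSO below about 2%, incubate cold for as long as the test required, then spin and purify as usual. The column removes most excess heme, and gel filtration clears aggregates. Process the other three once the Soret ratio and specific activity look right. Your existing prep can be rescued the same way, followed by desalting.

If the heme content is normal after cleanup but activity stays low, check the assay against the paper. Many DyPs work best at pH 3 to 5 but are unstable there, so add the enzyme just before measuring. Excess peroxide also inhibits them, so try 0.05 to 1 mM.

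If the protein won't take up heme, it probably needs loading during expression. Regrow with 0.5 to 1 mM 5-aminolevulinic acid and 0.1 mM iron sulfate, inducing with about 0.1 mM IPTG at 18 to 20 °C. Expect less protein but more activity per milligram, with a reddish pellet as an early good sign.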